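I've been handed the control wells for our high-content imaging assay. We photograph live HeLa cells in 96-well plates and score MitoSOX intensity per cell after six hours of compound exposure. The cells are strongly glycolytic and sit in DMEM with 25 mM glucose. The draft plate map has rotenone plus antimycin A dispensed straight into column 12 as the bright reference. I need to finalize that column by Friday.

What will actually make those wells bright? The medium is my main concern. With glucose available, these cells can probably maintain ATP and antioxidant NADPH despite blocked respiration. That mechanism is unproven, but the practical risk is that column 12 looks like vehicle, whether I use a camera or a cytometer. More inhibitor is unlikely to help, and neither is starvation by itself. The large rise comes from inhibiting while glucose is absent.

Support for this is thin and not every lab sees it, so I'll pilot four groups: vehicle with glucose, vehicle without, inhibitors with, and inhibitors without.

I'll seed in our normal medium. For treatment I need glucose-free DMEM with the usual glutamine and cystine, plus dialyzed serum to avoid the roughly 0.5 mM glucose that 10% regular serum adds. Into that go 0.5 µM rotenone and 100 µM antimycin A. I'll also test 1–10 µM antimycin and adopt the lowest effective level.

Direct dispensing won't do, then. I have to empty the wells, rinse twice with warm PBS, and refill. I'll try four, five and six hours, load 5 µM MitoSOX for 30 minutes, wash, and image immediately. Our HBSS has glucose in it, so I'll make a buffer without. If the stain strays outside mitochondria, I'll reduce the dye.

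I also need a dead-cell marker in a separate channel. High SLC7A11 can make starved cells die by disulfidptosis in this very window, in which case I'll shorten the exposure. I want the earliest clear rise in median intensity among living cells. Rounded, dying cells prove nothing about superoxide, whereas losing the signal on SOD2 overexpression would confirm it.

If the pilot bears this out, column 12 gets its own medium exchange.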